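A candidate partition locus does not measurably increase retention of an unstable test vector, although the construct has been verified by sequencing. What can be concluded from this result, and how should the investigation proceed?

You can conclude only that the locus gives no detectable benefit in this vector, host and assay. Sequencing confirms the construct, but says nothing about expression or function.

I would check these explanations in order:

- The assay may lack sensitivity. Aim for a low-copy vector that most cells lose within 50 to 100 unselected generations, since high copy number masks partition effects.
- The fragment may be incomplete. Include both genes, the native promoter and several hundred bases on each side, and search the parent plasmid for distant parS sites.
- Expression or context may be wrong. Check transcription by RT-PCR, and try the opposite orientation with flanking terminators, because both too little and too much Par protein impair partition.
- If the locus is type IA, ParB may spread from parS and silence vector genes, masking stabilisation. Terminators do not stop this. Try flanking the locus with lac operators and retesting without IPTG, so bound LacI can act as a roadblock. Put lacIq on the backbone, since operators need ample repressor.
- The locus may need its native host, so retest there or in a close relative.

The quickest next experiment compares empty vector, candidate and a known functional par locus in the same backbone, using three independent cultures sampled every 20 generations. If the positive control also fails, change the assay or vector. If it works, rebuild the candidate with more flanking DNA, adding roadblocks if it is type IA. Compare copy numbers by qPCR too, because a reduction could conceal a benefit.

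If results remain negative, delete the locus from its native plasmid and measure loss, bearing in mind that other maintenance systems may compensate.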